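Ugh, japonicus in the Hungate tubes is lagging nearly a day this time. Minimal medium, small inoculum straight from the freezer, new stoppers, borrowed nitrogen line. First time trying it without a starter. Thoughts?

Skipping the starter is my bet. A small frozen inoculum has to recover, adapt to minimal medium and cope without oxygen all at once, then double several times before you see anything. That can easily cost a day.

Keep these tubes going, since a normal doubling time once they take off would point to the inoculum. For the next run, revive on YES agar, grow an overnight starter in minimal medium at 30 °C, and inoculate log-phase cells at OD 0.05 to 0.1.

If that still lags, there are two other suspects:

- New stoppers can leach inhibitors. Boil or autoclave them in a few changes of water and rinse well.
- The borrowed line may have a different gas or flow rate. Check the cylinder label and match your usual sparging time, as hard sparging strips the CO2 that sparse cultures need. A small oxygen leak wouldn't explain this, since japonicus grows well in air.

To separate these in one run, split the starter between tubes with old and new stoppers, and add an aerobic control. If all grow promptly, it was the inoculum. If only the new stoppers lag, wash or replace them, and if both sealed sets lag, go back to your usual gas supply. Leave this run out of any lag comparisons.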